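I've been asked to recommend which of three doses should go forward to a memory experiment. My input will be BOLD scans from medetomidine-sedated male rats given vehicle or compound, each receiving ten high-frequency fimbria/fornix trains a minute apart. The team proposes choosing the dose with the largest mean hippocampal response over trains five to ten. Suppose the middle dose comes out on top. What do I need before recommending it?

Classify every session, blind to dose, before ranking anything. In this preparation the first hippocampal response is either brief or prolonged, and prolonged sessions have larger late responses, so a dose could win through its mix alone.

I'll overlay baseline-normalized traces from the stimulated dorsal hippocampus, mark which recover before train two, and count classes per dose. If vehicle classes differ in late response, or are too sparse to judge, I'll try ranking within one class. That isn't guaranteed to choose better, particularly if dose changes the pattern, so my recommendation will show the pooled ranking too.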